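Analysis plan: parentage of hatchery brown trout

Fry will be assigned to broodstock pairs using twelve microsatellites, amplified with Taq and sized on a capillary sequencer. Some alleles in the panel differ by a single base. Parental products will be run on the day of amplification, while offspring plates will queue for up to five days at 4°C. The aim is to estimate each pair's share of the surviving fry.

Queued offspring could falsely mismatch their parents. Taq stays active after cycling and, in the Y43CS Y-STR kit, generates peaks about one base too long even at 4°C. If it does so by adding a second untemplated base, trout amplicons might accept one too. Prompt freezing prevents the shift regardless.

One control will be sized immediately, then again from untreated and promptly frozen aliquots after the longest, warmest expected queue. Refrigeration will be accepted only if neither changes. Until then, all offspring plates will go to −20°C straight after cycling.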